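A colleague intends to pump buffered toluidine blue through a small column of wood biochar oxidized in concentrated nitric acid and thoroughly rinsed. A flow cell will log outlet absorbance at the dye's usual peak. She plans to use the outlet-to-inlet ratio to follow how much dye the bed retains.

The detector could mistake a red-shifted band for retention, while brown leachate would mask retention. Surface degradation is the likeliest source of browning; a shift could come from dye binding to released matter, from ions, or from altered pH. Zeroing removes only background.

Collect particle-free effluent from a matching dye-free run, confirm its pH, and spike a portion with known dye. Scan this and ordinary effluent, subtracting the unspiked portion. Accept the trace only if the spike reads correctly and all measurable bands match buffered dye in position and shape.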